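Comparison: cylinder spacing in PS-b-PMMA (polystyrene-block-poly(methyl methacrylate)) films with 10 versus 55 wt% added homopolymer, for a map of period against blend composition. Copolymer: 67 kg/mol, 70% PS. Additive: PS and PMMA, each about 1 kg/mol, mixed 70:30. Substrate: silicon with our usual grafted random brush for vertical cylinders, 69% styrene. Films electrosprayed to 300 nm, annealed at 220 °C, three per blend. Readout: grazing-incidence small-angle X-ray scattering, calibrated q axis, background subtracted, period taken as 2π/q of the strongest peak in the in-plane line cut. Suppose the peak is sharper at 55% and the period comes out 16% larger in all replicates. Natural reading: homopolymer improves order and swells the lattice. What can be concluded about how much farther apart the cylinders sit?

With a calibrated axis, background subtraction and three films agreeing, I'd accept that the peak moved. For a hexagonal lattice, 2π/q gives the row spacing rather than the centre-to-centre distance, but that factor cancels in a ratio, provided the cut measures the same thing in both blends.

Would we expect this additive to swell the lattice, though? Chains of 1 kg/mol are only about ten units long. They should spread through both domains rather like a solvent, weakening segregation, which tends to leave the period flat or shrink it. Some might also evaporate at 220 °C. Enough dilution could even disorder the film, but that should broaden the peak, and yours sharpens. So I'd want to know what else could move it.

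An in-plane cut measures only the horizontal component of q. For standing cylinders, that is the whole first-order wavevector. For cylinders lying down with close-packed rows parallel to the substrate, the off-axis first-order spots sit 30° above the horizontal, so their in-plane component is q times cos 30°. If the cut picks up those spots or their tails, the apparent period grows by 1/0.866, or 15.5%, with no change in spacing. That is almost exactly your 16%.

Does the brush rule this out? It favours vertical cylinders in your usual films, but it controls only the bottom interface. At 300 nm these films are many periods thick, and 55% additive could change the preference of either surface. Well-aligned lying cylinders could also give a sharper peak, and would do so in every replicate. None of this proves reorientation, but it explains the size of the shift without requiring unexpected swelling.

You therefore can't yet conclude that the cylinders sit any farther apart, and my leading expectation is reorientation with little change in spacing. Before adding this point to the map, index the two-dimensional patterns for both blends, allowing for refraction, and calculate the spacing from the full wavevector.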